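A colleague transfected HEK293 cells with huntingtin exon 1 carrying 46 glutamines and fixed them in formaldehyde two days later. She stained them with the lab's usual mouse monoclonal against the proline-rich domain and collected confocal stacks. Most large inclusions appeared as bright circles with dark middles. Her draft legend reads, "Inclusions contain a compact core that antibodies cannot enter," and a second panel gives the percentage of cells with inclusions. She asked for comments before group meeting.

The legend claims more than one antibody can show. A monoclonal can outline a huntingtin inclusion that another clone against the same domain labels throughout, with no retrieval. Both panels need a co-stain with a different epitope, which I would do as follows.

1. Find out exactly where the mouse clone binds. Antibodies to the mixed segment between the proline repeats, or to the C-terminus, tend to label rims and diffuse protein. Those against the pure proline repeats can label interiors.
2. Stain the same coverslip with one of each kind, raised in different hosts. Leave out retrieval, which could alter the difference being tested, and process untransfected cells alongside.
3. Try several proline-repeat clones on this construct. Clones sharing an epitope can behave differently depending on glutamine length and material, so one failure settles little.
4. Draw a line through each inclusion's center and compare the two intensity profiles. Take every inclusion detected in either channel and score it as ringed, filled or unlabeled for each antibody.

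If the second antibody fills her rings, an IgG has reached the center, and general exclusion is unlikely. The legend should then say that rim and interior differ in epitope availability, without assigning a molecular cause. If every clone gives rings, poor penetration, masking and epitope loss all remain possible. A fluorescent tag could show protein in the center but would not test antibody entry.

The percentage should be recalculated from both channels, since either antibody may miss inclusions. The size of that undercount is not established, but her scoring will show how many each clone misses that the other finds.

For group meeting, she can write, "This epitope was detected at the rim. The pattern is known to depend on the clone and establishes neither an empty nor an impermeable core."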